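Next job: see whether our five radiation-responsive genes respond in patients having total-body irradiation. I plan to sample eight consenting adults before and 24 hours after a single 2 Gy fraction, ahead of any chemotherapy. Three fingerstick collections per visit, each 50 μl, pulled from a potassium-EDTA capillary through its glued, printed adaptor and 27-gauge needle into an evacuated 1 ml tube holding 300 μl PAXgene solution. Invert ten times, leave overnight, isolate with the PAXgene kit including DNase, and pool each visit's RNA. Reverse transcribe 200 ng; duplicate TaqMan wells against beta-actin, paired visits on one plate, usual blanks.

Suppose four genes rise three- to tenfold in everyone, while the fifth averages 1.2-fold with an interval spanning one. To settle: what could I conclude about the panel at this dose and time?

Each patient is their own control, chemotherapy has not started, and paired visits share a plate. A three- to tenfold rise is about 1.6 to 3.3 cycles, well beyond normal scatter between duplicates.

Could pulling blood through the glued adaptor and fine needle spoil the RNA? Contact lasts seconds, and the blood lands in a sixfold volume of a solution meant to lyse cells and inactivate RNases, so any sheared cells still deliver their RNA. Traces from the adaptor would have to survive the column washes, then shift four targets relative to beta-actin at only one visit, in all eight people. With the same device used both times, that is not a credible explanation. The pooled 150 μl should give very roughly 300 to 900 ng at ordinary white counts, enough for the reaction.

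Eight of eight moving the same way is convincing even in a small group (two-sided sign test, p about 0.008 per gene). For the fifth gene, an interval spanning one is compatible with no change or a modest one, and says nothing about other doses or times.

I could conclude that four of the five transcripts rise consistently and substantially in patients' whole blood, relative to beta-actin, 24 hours after 2 Gy of total-body irradiation. The fifth shows no detectable response under these conditions, so those four are the markers to take forward for this dose and time.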